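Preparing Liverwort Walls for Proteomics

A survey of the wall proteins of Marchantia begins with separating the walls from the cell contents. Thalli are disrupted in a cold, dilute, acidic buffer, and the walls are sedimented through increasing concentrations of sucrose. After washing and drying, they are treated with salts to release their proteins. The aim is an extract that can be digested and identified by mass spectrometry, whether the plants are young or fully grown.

The most consequential choice is what the buffer contains when the first cell breaks. Recipes from flowering plants that rely on dithiothreitol (DTT) can turn nearly black with mature thalli, as phenolics oxidize and attach to proteins. Subsequent gel filtration leaves this color in place. Total phenolic content gives no warning, being similar in Brachypodium leaves, which extract cleanly.

Prepare 5 mM sodium acetate with 0.4 M sucrose and about 1% polyvinylpolypyrrolidone. Immediately before disruption, supplement it with 10 mM tris(2-carboxyethyl)phosphine (TCEP), 20 mM DTT and protease inhibitors. Restore the pH to 4.6, since TCEP hydrochloride overwhelms so weak a buffer, and blend at 4°C. TCEP works in acid, where DTT is probably hampered by having very little of its reactive thiolate form.

A satisfactory extract is light brown and gives distinct, reproducible bands on SDS-PAGE. Support for the addition rests on reduced color and successful proteomics in one species, and a gain in yield has not been demonstrated. Check it on a small batch of the oldest thalli first.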